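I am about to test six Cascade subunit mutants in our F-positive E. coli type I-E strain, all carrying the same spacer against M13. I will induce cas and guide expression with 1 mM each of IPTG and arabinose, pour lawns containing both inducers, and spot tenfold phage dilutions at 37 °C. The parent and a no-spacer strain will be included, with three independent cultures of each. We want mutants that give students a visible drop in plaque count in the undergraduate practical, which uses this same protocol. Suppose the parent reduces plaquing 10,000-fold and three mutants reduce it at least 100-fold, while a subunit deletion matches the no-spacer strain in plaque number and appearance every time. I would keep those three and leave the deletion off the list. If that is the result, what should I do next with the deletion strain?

A strain that matches the no-spacer control is giving the result you would expect if removing that subunit disables Cascade. Could the assay simply have failed? The parent's 10,000-fold reduction shows that the spacer, the inducers and the plating conditions support interference. The three active mutants show that you can also detect intermediate protection, and agreement across three independent cultures makes one bad lawn an unlikely explanation.

M13 needs the F pilus, so a strain that lost F could look resistant for the wrong reason. Your deletion strain forms normal numbers of plaques, however, which shows that the phage gets in and spreads. Nor do escape phage offer a good explanation. The same stock plaques poorly on the parent, so variants that evade this spacer are far too rare to account for a full titre.

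A plaque count can overlook weak defence. M13 does not lyse its host, and its plaques are zones of slowed growth, so a strain might reduce phage output or gradually clear the infection while still allowing each plaque to form. Unchanged plaque appearance makes a large effect less likely, though a liquid culture time course might reveal a small one. That would matter if you were claiming that the subunit is essential for all interference. Your students, though, will be counting plaques with these same inducers at this same temperature. Protection that never shows on your plates will be of no use on theirs.

The same reasoning applies to the possibility that the deletion disturbs a neighbouring gene, or that the strain has acquired another defect. Either would change the explanation for its behaviour without changing its suitability for the class. You also already have a negative control in the no-spacer strain.

You can be confident in your selection, and the deletion needs no further experiments. Record it as showing no detectable reduction in plaquing under this protocol, leave it in the freezer, and prepare the practical with the three mutants that worked.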